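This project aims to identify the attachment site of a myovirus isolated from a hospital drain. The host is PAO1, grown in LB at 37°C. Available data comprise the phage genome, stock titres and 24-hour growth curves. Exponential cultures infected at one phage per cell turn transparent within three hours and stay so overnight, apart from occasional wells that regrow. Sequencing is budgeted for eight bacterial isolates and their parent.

A change of medium is warranted when killing is weak, because sensitive cells displaying little receptor can then outnumber mutants. Here, exponential cultures already clear in LB, so LB will be used throughout.

Cells grown to OD600 0.5 will be diluted into 90 wells, each containing 10⁴–10⁵ cells and 10⁸ PFU in 200 µL. Plates will be sealed and shaken at 37°C. Mutant frequency will be calculated as −ln(K/90)/N, where K counts clear wells and N is the inoculum per well. N will be adjusted until K lies between 20 and 80.

Eight survivors from independent cultures will be streaked three times and sequenced with the parent. Because experience with selection media varies among laboratories, each isolate's resistance will be confirmed before submission. Genes mutated repeatedly will be the leading candidates.

Free phage will be measured after ten minutes of adsorption at an MOI of 0.01. A receptor will be assigned if mutants leave nearly all phage unbound, the parent does not, and complementation restores both binding and plaque formation.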